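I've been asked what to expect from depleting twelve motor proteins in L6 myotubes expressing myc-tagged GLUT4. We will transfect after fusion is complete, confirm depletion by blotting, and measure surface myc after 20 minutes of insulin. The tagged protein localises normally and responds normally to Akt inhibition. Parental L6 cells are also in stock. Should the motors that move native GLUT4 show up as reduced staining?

The obvious worry is that losing a motor will prevent myoblast fusion, but fusion will be over before the siRNA goes in.

What bothers me more is that an engineered copy is speaking for the native protein in a kind of experiment where the two haven't been compared. A model's reliability is known only for the disturbances tried on it, and outside them its silence is ambiguous. Our comparison used an inhibitor, whereas this job uses depletion. If myc staining is insensitive to that, an essential motor will look dispensable despite a convincing blot.

In 3T3-L1 adipocytes, tagged GLUT4 can have near-endogenous expression, normal localisation and normal inhibitor sensitivity, yet largely overlook knockdowns that affect the native transporter. Nobody knows why, so for muscle I have only a suspicion. I can't promise reduced staining even for a true regulator.

To find out, I'll deplete about ten trafficking regulators in tagged and parental myotubes together, checking that depletion is comparable. The GLUT4 surface antibodies used in adipocytes fail in L6, so the parental measurement will need plasma membrane fractionation, supported by glucose uptake. Surface transferrin receptor in both lines will be my control cargo.

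After normalising to non-targeting siRNA, a faithful reporter should give a slope near one against parental responses, with scatter matching replicate noise. If transferrin receptor agrees and GLUT4 doesn't, I'll suspect the reporter. Before clearing any motor, I'll retest it in parental myotubes.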